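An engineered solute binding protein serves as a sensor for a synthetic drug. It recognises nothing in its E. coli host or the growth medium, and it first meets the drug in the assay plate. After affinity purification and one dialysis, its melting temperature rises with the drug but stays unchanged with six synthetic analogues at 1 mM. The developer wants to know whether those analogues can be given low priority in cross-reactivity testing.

Start in the cell, where a binding protein can capture a metabolite. During dialysis only unbound molecules escape, and their fraction is roughly KD/(KD + [empty protein]). Tight ligands therefore linger. Although equilibrium theory predicts stabilisation regardless, such preparations can conceal shifts of around 10 °C. Hence a flat result normally calls for four successive dialyses and a repeat of the panel.

Here the first step never happens, because neither host nor medium offers anything to capture. Accept the melts as measured, and give the six analogues low priority without further dialysis.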